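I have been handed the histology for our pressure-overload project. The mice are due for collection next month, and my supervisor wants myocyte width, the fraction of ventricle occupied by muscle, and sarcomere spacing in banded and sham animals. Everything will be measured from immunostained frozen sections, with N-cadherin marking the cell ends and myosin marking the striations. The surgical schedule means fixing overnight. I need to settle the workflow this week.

All three numbers depend on what fixation does to the muscle, so I must decide that first. Glyoxal appeals to me because overnight paraformaldehyde dulls the disc signal. But if I copied the brain formula of 9% glyoxal and 8% acetic acid, I could lose nearly a third of the fiber area and the striations as well. I might then mistake the gaps for interstitial expansion. Merely reducing the acid would not rescue my cell ends, since under 1% can nearly erase N-cadherin contrast.

I will therefore make 3% glyoxal with no acid and no ethanol, using 15 mL of 40% stock in 185 mL of PBS. I will log the pH and keep it dark at 4°C for a month at most. Both groups get PBS perfusion, fixative perfusion and overnight cold immersion.

This recipe rests on little evidence, so I will pilot it beside 15-minute and overnight paraformaldehyde. Before measuring anything, I want tightly packed fibers on eosin sections and striped myosin. Myosin outlining the membrane would suggest artifact.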